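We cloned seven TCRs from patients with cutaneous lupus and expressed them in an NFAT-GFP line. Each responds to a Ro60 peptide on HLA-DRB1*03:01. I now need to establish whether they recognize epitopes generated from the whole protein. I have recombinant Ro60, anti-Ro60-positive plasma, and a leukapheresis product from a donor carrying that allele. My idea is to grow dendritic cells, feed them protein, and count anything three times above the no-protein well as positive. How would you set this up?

I would replace the threefold rule. Your dendritic cells express Ro60 themselves, so the no-protein well may already contain the epitope. A truly autoreactive TCR could fire there and have little room to rise.

1. Prepare dendritic cells, monocytes and PBMCs from your donor. Expect sensitivity to fall in that order, although the weaker presenters may reveal a dependence on added protein that dendritic cells obscure.
2. Purify IgG from high-titer plasma and incubate it with Ro60 for an hour. Start at final concentrations of 2 µg/mL protein and 20 µg/mL IgG, keeping that ratio in dilutions. Complexes can greatly reduce the antigen needed.
3. Plan replicate wells for reporter alone, unloaded presenters, free Ro60, patient IgG alone, Ro60 with healthy IgG, complexes and cognate peptide. Include an irrelevant TCR.
4. Give both unloaded and complex-loaded presenters HLA-DR-blocking antibody or its isotype at 10 µg/mL. The unloaded pair matters most, because it tests whether apparent background is recognition.
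5. Load dendritic cells during overnight LPS maturation. Then culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs.
6. Using percent GFP-positive cells, calculate loaded minus unloaded, and unloaded with isotype minus unloaded with blockade, for each TCR and presenter. Derive thresholds from replicate variation and the irrelevant TCR.

A blockable gain on loading shows recognition of processed, added protein. A high, blockable baseline suggests endogenous presentation, so keep that TCR and read its loading response on the quieter presenters. GFP without presenters points to tonic activity. A peptide-only response suggests poor processing only when baselines are low and the complexes activate another reporter.

Evidence on how common such baselines are is thin, and blockade cannot identify the peptide. To address alloreactivity and cross-reactivity, try further donors sharing only DRB1*03:01 and knock down Ro60 in the presenters before naming it as the source.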